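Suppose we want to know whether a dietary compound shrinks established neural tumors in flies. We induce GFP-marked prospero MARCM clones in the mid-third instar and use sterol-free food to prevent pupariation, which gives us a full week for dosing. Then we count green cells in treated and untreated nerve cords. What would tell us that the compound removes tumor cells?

Fewer green cells would not be enough. Within about a week, these neuroblasts become quiescent-like, and many lose GFP while keeping Miranda, so surviving tumors can appear to regress. Stain for Miranda and count every cell in each contiguous cluster of extra neuroblasts, green or not. Leave out the solitary normal neuroblasts seen in controls of the same age and diet. Compare treatments using those counts. Also calculate the green fraction separately for each group, since the compound might alter labelling. Cluster identity lacks independent lineage validation, so check that uninduced larvae have none.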